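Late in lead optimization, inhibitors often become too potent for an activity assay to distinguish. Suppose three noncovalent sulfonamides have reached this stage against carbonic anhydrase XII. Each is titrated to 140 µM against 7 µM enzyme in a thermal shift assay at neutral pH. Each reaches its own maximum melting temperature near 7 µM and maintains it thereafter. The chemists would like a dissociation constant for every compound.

Let the shape of each titration decide which points to fit. A continuing rise permits a whole-curve fit. Flattening well above one equivalent may signal poor solubility. Flattening at one equivalent with a noncovalent ligand, as here, calls for a fit anchored at the stoichiometric point.

The reason is that equilibrium models expect additional free ligand to give additional stability. Very tight complexes may release ligand too slowly to behave this way. Software interprets the missing stabilization as lower affinity, so a long plateau can make Kd about an order of magnitude too large.

1. **Locate the corner.** Cover 0.5–2 equivalents in small increments and quantify active enzyme, Pt. Errors here pass into Kd.

2. **Select the anchors.** Take the ligand-free melting temperature, T₀, and the dose Lt and midpoint Tm of the first saturated sample. Graph the higher doses, but exclude them from calculation.

3. **Evaluate unfolding.** With temperatures in kelvin and known unfolding enthalpy and heat capacity change, compute ΔGu = ΔHu(1 − Tm/T₀) + ΔCp[Tm − T₀ − Tm ln(Tm/T₀)], then Ku = exp(−ΔGu/RTm).

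4. **Solve for affinity.** In molar units, Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku). Each compound's binding enthalpy then gives Kd(Tr) = Kd(Tm) exp[(ΔHb/R)(1/Tr − 1/Tm)] at the reporting temperature.

5. **Loosen the binding.** Titrate again at pH 5, substituting unfolding parameters for the acidic buffer.

6. **Compare intrinsic constants.** Divide each observed Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), with pKs the sulfonamide's pKa and pKz that of zinc-bound water. Mark a compound unconfirmed if its two values differ by more than about twofold.

Experience with anchoring is slight, and neither its mechanism nor its transfer between isoforms is established. Confirm the estimates by titration calorimetry at a pH giving nanomolar affinity, such as 10. Neutral-pH isotherms will be too abrupt to yield Kd.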